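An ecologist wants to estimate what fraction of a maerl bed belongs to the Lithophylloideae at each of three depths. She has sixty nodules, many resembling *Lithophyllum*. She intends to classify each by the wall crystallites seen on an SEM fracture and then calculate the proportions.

Each proportion inherits its classification errors. Random fields mostly hit perithallus, where *Lithophyllum* plates often look granular, as they usually do in epithallus. True members therefore get dropped, and the fraction comes out low. Hence she should score the hypothallus, basal or overgrowing an old conceptacle, where rhomboids are regular. She should read the outermost wall face-on between filaments in several cells, then divide supported assignments by scorable nodules, reporting undetermined ones separately. Evidence is limited and inconsistent across labs, so she should validate a subset by sequencing.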